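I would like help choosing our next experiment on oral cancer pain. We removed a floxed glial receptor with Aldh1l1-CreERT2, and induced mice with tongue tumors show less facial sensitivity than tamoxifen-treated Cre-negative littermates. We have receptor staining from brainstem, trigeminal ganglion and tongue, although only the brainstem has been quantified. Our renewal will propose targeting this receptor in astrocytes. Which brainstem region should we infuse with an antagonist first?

Quantify the tongue slides before choosing a brain target. Schwann cells in tumor-bearing tongue express Aldh1l1, and your driver can lower a floxed protein in tongue nerves, so the relief could originate there. If those cells make your receptor, expect a decrease, though its size is not established. Identify bundles with S100 and compare background-subtracted receptor signal between genotypes, one mean per animal. Examine ganglionic glia too. Then propose local deletion in brainstem astrocytes alongside a Schwann cell driver, because your present cross cannot tell you where the antagonist should go.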